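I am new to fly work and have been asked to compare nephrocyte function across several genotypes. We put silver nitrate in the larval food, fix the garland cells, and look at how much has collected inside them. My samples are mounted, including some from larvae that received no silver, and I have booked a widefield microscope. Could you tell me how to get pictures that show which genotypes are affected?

Plan on using the fluorescence lamp as well as transmitted light. The stored silver can start out a weak yellow, so direct photographs may understate what normal cells contain. A brief dose of ultraviolet makes it brown for good, and that dose must match across genotypes.

Once the mercury lamp is warm, sacrifice one silver-fed normal sample to a time course of 0, 5, 10, 20 and 40 total seconds under the DAPI filter. Use the time at which the colour stops deepening. About 10 seconds has worked, but nobody should assume it is best for every instrument. Set the camera on this darkened sample.

Capture any fluorescent markers first, with matched exposures, to avoid losing them to bleaching. For each cluster, focus in brightfield, deliver the timed UV, and then record a brightfield focus stack. Include clusters that seem vacant, expose each only once, and keep the optics and camera unchanged.

Your no-silver samples get the same treatment and should remain free of brown granules. Compare genotypes by visible granules, without treating darkness as a calibrated amount of silver.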